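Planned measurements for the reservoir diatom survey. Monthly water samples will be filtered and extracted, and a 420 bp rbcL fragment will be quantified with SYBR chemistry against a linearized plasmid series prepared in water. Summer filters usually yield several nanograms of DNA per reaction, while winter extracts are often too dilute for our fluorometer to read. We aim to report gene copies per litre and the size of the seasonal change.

All reactions will share a master mix containing non-target DNA. With long amplicons, DNA-poor wells can amplify less efficiently than DNA-rich ones, even when the standard curve passes. Here that could inflate summer counts and exaggerate seasonality. Carrier in the standard diluent alone would leave winter extracts mismatched.

1. We will check pUC19 for primer sites and plan on 0.05 ng/µL final.
2. Since the evidence comes from one laboratory and mixes differ, we will pilot 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and extracts from both seasons. Higher doses can distort apparent efficiency.
3. We will import fluorescence, without baseline subtraction, into LinRegPCR. After baseline estimation, the slope of log10 fluorescence over four to six exponential cycles gives each well's efficiency as 100 × (10^slope − 1) percent.
4. We will adopt the lowest dose that brings all groups into agreement between 70% and 110%, with negative blanks and unchanged melt peaks.
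5. We will recalculate copies at thresholds spanning a tenfold range, treating drift as a sign of remaining mismatch. Inhibition will be tested separately.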